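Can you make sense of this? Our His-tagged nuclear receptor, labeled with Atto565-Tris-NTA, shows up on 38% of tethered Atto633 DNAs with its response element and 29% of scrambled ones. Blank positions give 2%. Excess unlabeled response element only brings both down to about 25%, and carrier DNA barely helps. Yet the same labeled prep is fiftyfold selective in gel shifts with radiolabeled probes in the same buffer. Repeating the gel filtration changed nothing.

My best bet is that the Atto565-Tris-NTA label is sticking to the Atto633. That fairly hydrophobic, cationic dye is on both tethered DNAs but absent from blank positions, competitors and radiolabeled probes, which fits the roughly 25% you can't compete away.

Cut the dye off, since bleached dye may still stick. Put a unique restriction site such as NdeI about six bases from each DNA's dyed end, well away from the element. Map the DNAs, digest in the chamber, wash and correct drift. Then add receptor and score the saved positions, excluding any that kept their dye. Binding to scrambled DNA should drop compared with an uncut lane.

Alternatively, test a more hydrophilic dye such as Alexa Fluor 647. Meanwhile, 0.01% Tween-20 may help. The fallback is to tether undyed DNA and locate it by staining afterward.

Before ordering oligos, image the DNA alone, then with Atto565-Tris-NTA but no receptor. Signal from DNA alone means crosstalk or dye photoconversion, so check filters and reduce red excitation. If Tris-NTA sticks even after dye removal, label the receptor covalently.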